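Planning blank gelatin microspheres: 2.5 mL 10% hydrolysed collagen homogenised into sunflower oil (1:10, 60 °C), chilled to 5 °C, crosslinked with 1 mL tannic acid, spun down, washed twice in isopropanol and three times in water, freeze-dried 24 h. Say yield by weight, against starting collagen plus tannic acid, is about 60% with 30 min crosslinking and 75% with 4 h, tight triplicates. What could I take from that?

I'm starting with 250 mg of collagen plus the tannic acid, so a 15-point gain is about 40 to 50 mg if the tannic acid contributes up to 100 mg. Hydrolysed collagen is very water-soluble and gels poorly, if at all, so chilling won't hold the droplets together as it would with ordinary gelatin. What survives three water washes should mostly be peptide that tannic acid has made insoluble. Since the tannic acid must reach droplets dispersed in cold, viscous oil, it makes sense that 30 minutes would leave the job less complete than 4 hours.

Could I be weighing sunflower oil? Freeze-drying won't remove it, and about 50 µL would match the gap. However, isopropanol dissolves modest amounts of oil at room temperature, and two washes well in excess of the pellet volume should leave roughly milligrams to low tens of milligrams. Both groups get the same washes, so the 4-hour particles would have to retain some 40 mg more, reproducibly, to explain the result. Some inflation of both yields is plausible, but that large a difference is unlikely. A hexane rinse and reweighing would measure it if the absolute yield matters.

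I also wonder whether the gain is just extra bound tannic acid. Some probably is, but that is legitimate product, already counted in the denominator. It only means I can't equate 75% yield with 75% collagen recovery, or use mass as a measure of crosslink density.

I would take it that 4 hours of crosslinking recovers about a quarter more wash-resistant product than 30 minutes, most likely because more collagen is complexed with tannic acid and less dissolves or breaks up during washing. That makes 4 hours the better of the two conditions for yield. It doesn't establish an optimum, and I would use microscopy to see whether the product consists of discrete spheres.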